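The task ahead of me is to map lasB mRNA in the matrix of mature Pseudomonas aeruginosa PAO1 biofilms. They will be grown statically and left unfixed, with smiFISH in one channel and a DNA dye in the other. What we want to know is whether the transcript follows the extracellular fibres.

My instinct is to keep the matrix pristine, but lasB probes don't label whole fibres in this system. I would get an empty channel and be tempted to call the transcript absent. The signal appears when the fibres are partly digested. That means DNase I at 0.05–0.1 mg/mL, for 30 minutes at 37°C, and a rinse before any probe goes on. The top of that range gives up to roughly fivefold more intensity while leaving the fibres visible. I'll write 0.1 mg/mL into the protocol, ahead of hybridisation.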